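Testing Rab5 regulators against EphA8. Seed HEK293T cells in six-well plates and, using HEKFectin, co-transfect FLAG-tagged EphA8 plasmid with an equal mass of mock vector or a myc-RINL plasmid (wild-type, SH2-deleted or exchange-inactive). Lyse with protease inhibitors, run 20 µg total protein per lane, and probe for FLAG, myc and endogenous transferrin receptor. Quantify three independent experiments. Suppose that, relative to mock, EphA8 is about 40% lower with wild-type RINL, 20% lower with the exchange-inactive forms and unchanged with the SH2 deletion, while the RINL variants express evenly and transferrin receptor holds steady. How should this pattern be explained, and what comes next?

EphA8 comes from a plasmid, so a second expressed construct could lower it by competing for uptake, transcription or translation. Endogenous transferrin receptor would not reveal that, but the SH2 deletion would. It is delivered at the same DNA mass and expressed as strongly as wild-type RINL, so it imposes essentially the same burden, yet EphA8 stays at the mock level. Competition therefore does not explain the decrease, which follows the domains RINL carries.

Losing the whole effect with the SH2 deletion suggests that this domain recruits RINL to EphA8, directly or through an adaptor. The exchange-inactive forms retain about half the effect, which suggests that Rab activation contributes, while binding or scaffolding supplies the remainder. The gap between 20% and 40% is modest for immunoblots, so that split is approximate and should be shown with the individual replicates. Steady transferrin receptor argues against a general loss of endocytosed membrane proteins.

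Because Rab5 controls early endosomal traffic, increased delivery of EphA8 to lysosomes is the natural mechanism, and it makes clear predictions. Wild-type RINL should shorten the receptor's half-life, the exchange-inactive forms should shorten it less, and the SH2 deletion should match mock. Blocking lysosomal function should narrow the differences, and association with EphA8 should require the SH2 domain.

The best explanation is that RINL lowers EphA8 in a way that requires its SH2 domain and depends partly on its exchange activity, most likely by promoting Rab5-dependent trafficking and degradation. Next, run a cycloheximide chase with and without bafilomycin A1, co-immunoprecipitate EphA8 with each variant, and knock down endogenous RINL to see whether EphA8 rises.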